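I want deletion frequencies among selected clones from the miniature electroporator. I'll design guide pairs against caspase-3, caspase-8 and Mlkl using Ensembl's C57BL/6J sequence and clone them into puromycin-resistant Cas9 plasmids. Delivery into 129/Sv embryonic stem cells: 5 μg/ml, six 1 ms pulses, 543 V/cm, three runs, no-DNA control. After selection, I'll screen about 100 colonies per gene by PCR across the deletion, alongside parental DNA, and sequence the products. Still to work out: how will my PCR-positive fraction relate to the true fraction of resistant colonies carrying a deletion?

The guides are designed on C57BL/6J but must cut 129/Sv DNA. These strains differ at very roughly one base in 500, and less in coding exons, so most guide pairs, spanning 46 bases including PAMs, will match perfectly. Even a mismatch that impaired cutting would lower the true and PCR-positive fractions together, leaving their relationship intact.

Parental DNA identifies the unedited product, and sequencing confirms the deletion junctions. My PCR-positive fraction should therefore closely estimate the fraction of resistant colonies carrying the intended deletion on at least one allele, missing only occasional larger deletions that remove a primer site. With 100 colonies, sampling uncertainty is at most roughly ±10 percentage points at 95% confidence.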